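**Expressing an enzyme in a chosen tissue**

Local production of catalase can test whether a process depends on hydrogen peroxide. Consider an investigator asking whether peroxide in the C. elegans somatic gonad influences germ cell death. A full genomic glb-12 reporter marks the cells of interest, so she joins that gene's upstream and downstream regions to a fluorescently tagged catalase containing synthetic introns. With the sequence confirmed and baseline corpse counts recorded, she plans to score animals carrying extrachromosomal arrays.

A gene's regulatory information can extend into its introns. The glb-12 flanks drive somatic gonad expression only in the presence of the native introns, for which synthetic introns are no replacement. Unchanged corpse counts could therefore mean simply that the tissue never made the added catalase.

The remedy requires no new cloning. Amplify intron 1, introns 2 and 3 together, and intron 4 as three short genomic products. Purify them and include each at 2–6 ng/µL in a mix containing 25 ng/µL linear enzyme cassette and 2.5 ng/µL myo-2p::mCherry. Reduce any carrier to allow for the fragments. They are thought to act by joining the same array as the promoter, although neither the mechanism nor the size of the effect is established.

Before scoring corpses, inspect the somatic gonad for the tag in at least ten animals from several lines. Use the genomic reporter and lines made without fragments as references. Separate fragments suit arrays only, and a single-copy insertion must carry the required introns internally.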